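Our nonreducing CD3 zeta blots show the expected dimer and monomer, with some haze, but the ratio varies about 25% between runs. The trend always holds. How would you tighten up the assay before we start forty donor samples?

I'd first block free thiols, if you aren't already, since disulfide exchange after lysis could explain both the haze and the drifting ratio. Add 20 mM fresh N-ethylmaleimide to the lysis and sample buffers, near pH 7. Standardize cell number, time to lysis and heating (70 °C for 10 minutes), and keep reduced samples off the gel.

Use 0.2 µm PVDF with fixed transfer conditions, because the monomer passes through more easily, and check that both bands are in the linear range.

Before starting, process three samples on three separate days, aiming for a CV below about 15%. Then run donors in duplicate, balancing groups across gels, with a single-use aliquot of pooled reference on each to correct remaining drift. Alkylation may shift the ratio, so keep earlier data separate.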